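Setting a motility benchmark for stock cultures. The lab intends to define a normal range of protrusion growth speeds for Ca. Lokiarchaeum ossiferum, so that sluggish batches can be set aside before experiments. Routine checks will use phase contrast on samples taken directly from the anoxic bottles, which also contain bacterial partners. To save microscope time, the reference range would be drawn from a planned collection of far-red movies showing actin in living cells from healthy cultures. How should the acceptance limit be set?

1. Build the reference range from unstained cells filmed by phase contrast. When L. ossiferum is imaged with the actin probe FastAct, its measured protrusion growth is lower by a factor of very roughly two. A limit drawn from those movies would be too lenient, and an unstained batch growing protrusions at half its proper speed could pass as normal.

2. Use sealed, oxygen-free chambers of untreated glass for every sample. Poly-L-lysine slows both protrusions and migration in this organism and would shift the benchmark.

3. Calculate speed as added length divided by growth time, and take a median for each healthy culture. Set the limit at the low end of those medians, so that it allows for ordinary variation. Do not substitute doubled fluorescence speeds, because the factor is too approximate for calibration.

4. Make the actin collection separately, using original FastAct. It reveals actin in the bodies and active protrusions of these cells, whereas FastAct_X and SiR-actin produce barely any signal.

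5. Dilute the probe stock 1:1,000 in culture, seal, and incubate for at least three hours. Maintain anoxia and acquire 50 ms frames at intervals of 10–30 seconds, with a 640 nm LED at 25% output. These conditions give usable labelling and movies.

6. Inspect a probe-free sample and the stained culture's bacteria. Both must be dark, or the fluorescence cannot be assigned to actin.

7. Test before admitting any fluorescent movie to the benchmark, because the source of the slowing is still an open question. Incubate FastAct and solvent-only portions of one culture equally, then measure both by phase contrast, with and without excitation. Try lowering whichever of dose or exposure the slowing follows, or either if both are needed. Repeat the measurement, and require agreement with unstained, unexcited cells.

8. Judge each new batch against the unstained range, since it was measured the same way, and set aside those that fall below the limit.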